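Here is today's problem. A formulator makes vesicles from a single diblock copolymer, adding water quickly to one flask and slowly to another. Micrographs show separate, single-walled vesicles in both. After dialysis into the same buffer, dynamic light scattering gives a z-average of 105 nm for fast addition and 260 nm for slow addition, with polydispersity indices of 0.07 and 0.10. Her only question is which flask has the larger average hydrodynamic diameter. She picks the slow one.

These numbers begin as flickering light. Vesicles wander through a laser beam, and the scattered intensity fluctuates more slowly when they diffuse more slowly. The instrument builds a correlation decay, takes a diffusion coefficient D from its initial slope, and calculates the diameter as kT/(3πηD), where kT is the thermal energy and η is the viscosity. That is your z-average. The polydispersity index comes from a much subtler feature, the slight curvature of that decay on a logarithmic plot.

When would you need more? You would need it if she claimed that 0.07 meant a narrow distribution, or a narrower one than 0.10. That curvature can rank similar samples backwards, so you would want a radius spread from small-angle X-ray scattering alongside the micrographs.

But listen to her question. She wants the average hydrodynamic size, which rests on the well-determined slope. The buffer is the same, and the diameters differ more than twofold. So she is right. Report both z-averages with their indices, and conclude that the slow flask holds the larger vesicles on average.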